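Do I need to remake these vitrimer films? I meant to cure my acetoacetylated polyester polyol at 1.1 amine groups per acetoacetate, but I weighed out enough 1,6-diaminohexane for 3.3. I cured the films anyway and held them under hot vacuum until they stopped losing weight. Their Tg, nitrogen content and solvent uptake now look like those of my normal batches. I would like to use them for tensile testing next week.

You can use them. The thing to check after an overdose like this is the distance between the two nitrogens of your crosslinker.

Extra diamine leaves many molecules anchored by a single end. If the spacer is short, as in 1,3-diaminopropane, the other end can apparently curl back onto the same enamine and close a six-membered aminal. That ring ties no chains together and persists through vacuum heating, so Tg can come out low while the nitrogen analysis looks fine. Other 1,3-diamines and 1,2-diamines deserve suspicion by analogy.

You used 1,6-diaminohexane. Add three to its six spacer atoms and you get a nine-membered ring, which is difficult to close. Your dangling amines instead attack enamines elsewhere in the network, making crosslinks and releasing diamine that the pump removes. Tg should level off above stoichiometry, and your ordinary Tg and solvent uptake fit that expectation.

Write the actual feed in your notebook, discard any pieces with bubbles as you normally would, and cut your tensile bars.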